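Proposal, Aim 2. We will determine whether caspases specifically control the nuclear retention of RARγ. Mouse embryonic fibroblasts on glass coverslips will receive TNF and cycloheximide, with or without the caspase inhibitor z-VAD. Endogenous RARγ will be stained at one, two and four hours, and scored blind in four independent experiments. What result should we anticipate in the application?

Review. This aim infers specific control by asking which lethal mixture displaces one protein. But an ingredient can be necessary for a protein's movement simply because it brings about a state in which other proteins move too. With only one protein in view, the two explanations give the same pictures, however carefully they are scored.

I would expect cytoplasmic RARγ with z-VAD and no comparable release without it. You would then seem to have shown that caspases regulate RARγ, although the entire shift could be nonspecific. TNF, cycloheximide and z-VAD also release the paralog RARα, by a mechanism that is not known. TNF plus Smac mimetic does release RARγ without RARα, but selectivity cannot be borrowed from another cocktail.

Please add RARα to every arm and time point, using the same fibroblasts and staining method, and make sure that some samples precede rupture. A TNF plus Smac mimetic arm should show what selective release looks like in your cells. Quantify each receptor as background-subtracted cytoplasmic intensity over total intensity, and confirm by fractionation. Give the anticipated result as release of both receptors in the z-VAD arm, to be reported as not specific to RARγ.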